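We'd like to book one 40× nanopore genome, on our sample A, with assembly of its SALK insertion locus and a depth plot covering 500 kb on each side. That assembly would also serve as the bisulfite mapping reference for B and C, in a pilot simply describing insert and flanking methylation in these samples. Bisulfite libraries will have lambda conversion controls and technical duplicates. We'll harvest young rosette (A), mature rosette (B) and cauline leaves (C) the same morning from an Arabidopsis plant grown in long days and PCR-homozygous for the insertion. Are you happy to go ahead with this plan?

Using A's assembly for B and C depends on all three carrying the same insertion, and here they are leaves of one plant. SALK insertions often contain tandem or inverted copies, vector backbone or rearranged flanks, so borrowing a reference from another line would be unsafe. But whatever structure this plant inherited is shared by its rosette and cauline leaves. A somatic rearrangement is possible, though unlikely to occupy enough of a sample to justify two more genomes. Older leaves will be more endoreduplicated, but that multiplies the existing sequence without changing the reference you need.

Could the locus be too complicated for the sequencing? At 40×, you need only about 5 to 6 Gb, and homozygosity means that coverage isn't split between insertion and wild-type alleles. Long reads should establish the junctions, including any unexpected chromosome joins, while the depth plot should reveal sizeable duplications or deletions nearby. A very long array might remain partly unresolved, and short bisulfite reads cannot distinguish identical copies anyway. In that case, you would get methylation averaged across the repeats, with specific values at the unique junctions and flanks, which still serves a descriptive pilot.

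On the methylation side, incomplete conversion could masquerade as the low-level CHH methylation found in plants, but your lambda controls estimate that background. The technical duplicates will show how much variation comes from library preparation, and harvesting on one morning keeps the day and growing conditions common to all three samples. Methylation differences between the leaves won't compromise the reference either, since it supplies only the base sequence and each library supplies its own methylation calls.

That leaves the single plant. It couldn't support a general claim that leaf age or type changes methylation, but you are only describing these samples, and for that purpose their shared genotype is an advantage.

Yes, I'm happy with the plan. Book the one genome on A and use its assembly for all three.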